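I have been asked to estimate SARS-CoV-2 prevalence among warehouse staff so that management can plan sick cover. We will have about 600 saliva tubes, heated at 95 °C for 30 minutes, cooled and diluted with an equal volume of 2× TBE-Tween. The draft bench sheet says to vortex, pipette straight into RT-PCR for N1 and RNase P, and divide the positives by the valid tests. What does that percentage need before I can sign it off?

My numerator depends on that vortex. Without extraction, resuspended particles enter the reaction and probably inhibit it. Ct can rise by several cycles, turning infected people into negatives and pulling my estimate down.

I will have all mixing end when the buffer goes in. Tubes will then stand upright for at least five minutes at room temperature, and we will move 5 µL of supernatant into 15 µL of master mix. Any disturbed tube must settle again.

Laboratories have had mixed results, so I should check this here first. I will spike a few dozen individual negative salivas with inactivated virus before heating, at about a million copies per mL, and compare detection and Ct in mixed and settled replicates.

I also cannot equate "valid" with RNase P positive. Even settled saliva can lose the viral signal while that control amplifies normally. Separately spiked aliquots will test for interference, and failed spikes or suspected infections will go to extraction or a swab. My report will say that remaining misses could leave prevalence underestimated.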